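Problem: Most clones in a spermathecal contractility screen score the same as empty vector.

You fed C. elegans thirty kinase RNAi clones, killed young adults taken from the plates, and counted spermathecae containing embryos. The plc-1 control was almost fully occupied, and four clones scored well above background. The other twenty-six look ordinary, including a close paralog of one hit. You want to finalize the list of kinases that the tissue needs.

A count from plate-grown worms reflects transit in animals that were free to move. Movement may help empty a weak spermatheca, so a knockdown can score normally yet fail most transits once immobilized. Larger counts will not reliably reveal this.

Remedy: Advance the four hits and film the others, beginning with the paralog.

1. Mount live young adults on 5% agarose with 0.05 µm polystyrene beads.
2. Record the first ovulation by DIC at one frame per second, stopping at exit or 30 minutes.
3. Start with five animals per clone, which usually catches severe defects. Extend to at least ten after any abnormality.
4. Score unfinished transits as failures. Compare with identically mounted controls by Fisher's exact test, and compare entry, dwell and exit times.
5. Drop a kinase only if both assays are normal, bearing in mind that RNAi may be partial. List unfilmed clones as unresolved.

Cautions: If controls fail more than rarely, correct the mounting first. Evidence for such misses is thin, and sensitivity to mounting could also explain them, so describe new hits as defective under immobilization.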